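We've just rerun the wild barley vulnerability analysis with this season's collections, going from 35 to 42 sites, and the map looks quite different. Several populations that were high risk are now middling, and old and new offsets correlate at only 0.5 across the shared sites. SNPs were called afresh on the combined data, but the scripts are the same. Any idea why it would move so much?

Most likely the seven new sites have changed the fitted relationships between genotype and environment. With only 35 to 42 sites, a few climatically extreme or genetically distinct populations can reweight the predictors and move everyone's offset. The fresh SNP call is the next suspect.

First confirm that the old inputs still reproduce the old map, and that site order matches between the new genotype and environment files. Then run the original 35 sites with the new calls. If that restores the old map, the added sites are responsible. If it doesn't, look at the SNPs.

1. The new sites may have high leverage. Plot them on climate and genetic PCAs, then drop each in turn. Wild barley's desert and northern groups differ in both ancestry and climate, so revisit K or your structure correction. Keep valid influential sites, and sample more like them.

2. The SNP set may have changed. Frequency filters, missingness filters and LD pruning retain different loci in a combined call. Check the overlap in candidates and rerun on shared SNPs. If samples separate by sequencing batch, tighten depth filters and remove batch-associated loci. Check for crop introgression in the new collections too.

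3. The same scripts may be making different choices. Scaling, climate PCA and automatic variable selection all depend on the input sites. Hold these fixed, along with the climate layers, package versions and seeds.

4. The rankings may always have been unstable. Bootstrap sites about 100 times, repeating candidate selection each time. If replicates commonly correlate near 0.5, your two maps differ by ordinary sampling error.

Also plot old against new offsets and use Spearman correlation, since a couple of outliers can drag down Pearson's. If risk classes are quantiles, new extreme sites can demote old ones, although that alone wouldn't lower the correlation.

If nothing is faulty, use all 42 sites, report rank intervals, and call populations high risk only when they stay high across refits.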